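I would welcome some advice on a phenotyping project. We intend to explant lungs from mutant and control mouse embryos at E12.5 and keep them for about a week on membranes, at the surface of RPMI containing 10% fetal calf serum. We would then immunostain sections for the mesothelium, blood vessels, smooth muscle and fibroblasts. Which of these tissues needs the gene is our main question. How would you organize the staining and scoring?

Settle which markers are usable before you look at a mutant. The natural choices include WT1 and ALDH1A2 for mesothelium and KDR for vessels, but all three lose their in vivo patterns in such cultures, controls included. The evidence is visual only, and the reason is unknown. Odd staining in a mutant therefore cannot simply be called a defect. EMCN, ACTA2, TAGLN and POSTN look much as they do in the embryo.

Take several independent control explants to your end point. Collect uncultured lungs at E14.5 and at roughly the explants' total age, process everything identically, and stain for all seven markers in a single run. Score the controls blind. If the E14.5 tissue fails, fix your staining. If the older lungs depart from it just as the explants do, suspect age.

Keep a marker only when it labels the right structure in both control explants and uncultured lungs. That should cover vessels, muscle and fibroblasts. If you cannot reliably pick out mesothelium in the controls, score that layer in uncultured E14.5 lungs.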